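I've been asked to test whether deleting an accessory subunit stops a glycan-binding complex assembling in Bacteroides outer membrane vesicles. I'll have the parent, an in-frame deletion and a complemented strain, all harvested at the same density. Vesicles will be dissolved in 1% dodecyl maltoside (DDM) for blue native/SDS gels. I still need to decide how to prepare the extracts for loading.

Effects on downstream genes are the obvious worry, but the in-frame deletion and complementation cover those. Less obviously, I'll be scoring the loss of a sharp signal in a crude mixture. Other dissolved constituents can erase sharpness without touching the thing being scored, so poor separation can pass for a phenotype.

My extracts will carry the vesicles' lipid, which is suspected of disturbing native gels. Smearing in every strain would conceal a real defect, while worse smearing in the mutant could invent one.

A clearing spin doesn't reliably prevent this in vesicle extracts, whereas dilution and reconcentration can bring the complexes into view. I'll take each extract to ten volumes with chilled native buffer containing 0.5% DDM, reduce it to one volume on a 100 kDa regenerated cellulose ultrafilter, and assay protein again before adding dye. As the method rests on a few strains, I'll first try zero, one and two washes on the parent, using 0.1% DDM for the second and watching for washing-induced subcomplexes. All three strains will then receive the mildest treatment that resolves the complex.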